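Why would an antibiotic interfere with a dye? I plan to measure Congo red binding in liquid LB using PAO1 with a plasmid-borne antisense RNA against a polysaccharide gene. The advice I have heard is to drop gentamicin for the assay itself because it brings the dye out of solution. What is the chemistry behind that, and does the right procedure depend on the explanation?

The likely explanation is charge pairing. Gentamicin carries several positive charges and Congo red is negatively charged, which would let them form an insoluble complex. Your procedure does not depend on that, because removing the drug works whether it acts alone or with help from salts or pH.

As for what happens, gentamicin precipitates the dye in LB, something learned in the course of running assays rather than from a controlled experiment. The solid collects with the bacteria during centrifugation. Your supernatant gets paler just as it would through binding, so you could credit your antisense strain with polysaccharide it never made.

Maintain the plasmid with 50 µg/mL gentamicin. Since the assay will be unselected, plate endpoint samples on selective and plain agar, which lets you tell whether an apparently inactive antisense RNA has simply been lost. For the assay itself, put both the antisense strain and the vector control in Lennox LB with 40 µg/mL Congo red and any inducer, and keep gentamicin out of those tubes and all the blanks.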